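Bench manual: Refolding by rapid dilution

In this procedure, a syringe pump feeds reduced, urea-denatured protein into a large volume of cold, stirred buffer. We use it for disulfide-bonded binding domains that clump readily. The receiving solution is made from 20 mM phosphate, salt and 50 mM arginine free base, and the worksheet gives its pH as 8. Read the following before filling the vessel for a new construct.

1. Adjust the phosphate to pH 8 before the arginine goes in, and add no acid afterwards. The resulting pH of roughly 10–10.5 may itself discourage clumping, and matching the worksheet could forfeit that help.
2. Bring a second beaker of this mixture back to 8 with HCl, because the benefit is poorly established and depends on the protein.
3. Drip a little protein into each, measure binding at the same pH, and fill the vessel with whichever yields more functional material.
4. Limit damage by working cold and briefly. Exclude domains that are alkali-sensitive or isoelectric near pH 10.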